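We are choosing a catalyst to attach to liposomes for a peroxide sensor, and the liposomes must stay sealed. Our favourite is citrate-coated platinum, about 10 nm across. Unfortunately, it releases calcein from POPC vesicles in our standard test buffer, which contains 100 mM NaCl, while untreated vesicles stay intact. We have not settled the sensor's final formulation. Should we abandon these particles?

Most people would try a lower dose or another coating, but first find out whether the leakage needs your test buffer. Citrate-stabilised gold can make phosphocholine vesicles leak in NaCl while leaving them sealed in low salt. Untreated vesicles cannot expose that joint effect because they never meet particles. Whether platinum behaves like gold needs its own test.

Exchange one calcein-loaded batch into lightly buffered sucrose by size exclusion. Dilute portions into sucrose and NaCl media that share a buffer and pH and match the measured internal osmolarity. Record fluorescence in each, with and without platinum, holding the particle-to-lipid ratio constant. Finish with Triton and calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), taking the blank from the same medium. Also mix platinum with free calcein to check that quenching is not hiding release.

If only the saline samples leak, a low-salt formulation may rescue your catalyst, provided the samples you analyse are also low in salt. If both leak, removing NaCl will not suffice, and another coating is worth trying.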